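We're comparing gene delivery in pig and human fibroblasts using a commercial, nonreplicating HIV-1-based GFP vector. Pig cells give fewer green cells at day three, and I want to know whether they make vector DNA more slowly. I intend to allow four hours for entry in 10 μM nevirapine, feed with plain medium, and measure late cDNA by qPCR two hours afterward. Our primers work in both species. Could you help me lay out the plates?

Give most of your wells to a recovery time course. Two hours after feeding, both cultures could still be making very little cDNA, and any difference might reflect how each emerges from nevirapine. Provisionally expect a shallow or flat start. That expectation comes from limited evidence in 293T cells, so each fibroblast type needs its own check.

For each species, plate a drug-free series, a four-hour pulse series and a series kept in nevirapine to reveal leakage. Feed them all on the same schedule. Follow the drug-free series from vector addition, and harvest every series at feeding, hourly for six hours and the next day. Measure early products as well as late ones.

Within each species, normalize to a single drug-free reference and compare the slope after feeding with the initial drug-free slope. Add some thoroughly washed wells, since improvement there would suggest carryover. Day-three GFP cannot verify the timing.

Keep the pause only if both species restart promptly. Otherwise, compare their drug-free curves, noting that those also include differences in entry.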